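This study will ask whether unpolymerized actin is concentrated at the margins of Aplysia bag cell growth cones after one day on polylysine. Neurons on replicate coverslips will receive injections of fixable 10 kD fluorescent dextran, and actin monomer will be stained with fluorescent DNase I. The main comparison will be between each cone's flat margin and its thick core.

We will correct for thickness using DNase I/dextran. That leaves nonextractable staining uncorrected, and in cultured Aplysia cones live extraction clears most marginal signal while sparing more in the core.

We will therefore extract one coverslip before fixation (1% Triton X-100 in cytoskeleton-stabilizing buffer, 3–5 minutes) and fix its sister first. After identical staining, imaging and background subtraction, we will calculate extracted/fixed-first mean DNase I signal by region.

Small or equal fractions will leave the ratio unchanged. Otherwise, we will report them and test longer extraction and mitochondrial marker overlap before correcting anything.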